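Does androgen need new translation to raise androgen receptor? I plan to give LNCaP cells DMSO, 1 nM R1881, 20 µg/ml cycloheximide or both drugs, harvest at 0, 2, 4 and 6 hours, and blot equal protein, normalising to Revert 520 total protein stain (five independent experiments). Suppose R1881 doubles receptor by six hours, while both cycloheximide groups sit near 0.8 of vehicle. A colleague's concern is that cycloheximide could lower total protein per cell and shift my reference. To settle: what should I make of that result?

Equal loading and Revert normalisation report receptor as a share of total protein, so the question is how far that total can move in six hours. LNCaP cells double in roughly two days, and most of their protein mass is long-lived. Lost growth plus continuing degradation should leave cycloheximide-treated cells with roughly 10 to 15% less protein than vehicle-treated cells.

That would slightly inflate the receptor signal, so a measured 0.8 might be about 0.7 per cell. It could not conceal a doubling. More importantly, the deciding comparison is cycloheximide plus R1881 against cycloheximide alone. Both groups share the shift, so it cancels from their ratio. My colleague's concern does not change the interpretation.

R1881 therefore gives a twofold effect when translation is running and essentially none when it is blocked. I will calculate both ratios within each of the five experiments and test the R1881 by cycloheximide interaction on log-transformed values, reporting confidence intervals.

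The fall to 0.8 fits slow turnover of existing receptor without replacement. If androgen strongly protected that pool, the combined treatment should sit above cycloheximide alone, although so little decay leaves limited room to see modest protection. At this turnover rate, even stopping degradation completely while synthesis continued would add only roughly 20 to 40% in six hours, well short of a doubling. That favours increased receptor synthesis, provided turnover is similar without the drug. Because cycloheximide blocks translation generally, the experiment does not say whether a newly made or short-lived regulator is also involved.

I would take the result at face value: the R1881-induced rise in androgen receptor over six hours requires ongoing translation.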